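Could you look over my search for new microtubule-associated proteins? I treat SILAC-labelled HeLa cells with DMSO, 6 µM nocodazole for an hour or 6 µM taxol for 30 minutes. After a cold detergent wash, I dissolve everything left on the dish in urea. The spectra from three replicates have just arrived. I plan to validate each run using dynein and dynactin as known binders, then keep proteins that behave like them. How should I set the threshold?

The words that catch my eye are "everything left on the dish", because that includes nuclei. Under nocodazole, dynein accumulates at the nuclear envelope and stays through the wash. Expect it to rise, along with dynactin, BICD2 and LIS1, even as tubulin plunges. Each ratio reflects the balance across all surviving structures, so your proposed standards could make you reject good runs.

Validate with depletion of tubulin and EML4 or MAP4 instead. Calculate normalised log2(nocodazole/DMSO) across replicates and put the most depleted proteins first. Slide a ten-protein window down the ranking, testing for microtubule annotation enrichment, and draw your threshold where ten successive windows show none. Count a taxol increase as a bonus only, since some true binders are displaced.

Keep the rising proteins as a separate relocation list, without calling them non-binders. Image candidates from both lists with and without nocodazole, before and after the wash, starting at the nuclear rim for those that rise. The partners' movement is partly inferred, and the effect may depend on cell type and cycle stage.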